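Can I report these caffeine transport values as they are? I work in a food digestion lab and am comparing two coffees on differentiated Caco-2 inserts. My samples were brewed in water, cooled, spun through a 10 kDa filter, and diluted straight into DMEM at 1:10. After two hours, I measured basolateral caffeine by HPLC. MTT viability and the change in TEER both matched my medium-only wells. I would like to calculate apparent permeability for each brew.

Basolateral readings like yours arise from whatever crosses the cells plus whatever slips between them, so they depend on an intact barrier. That becomes a particular worry with INFOGEST digests. Even after 10 kDa filtration, those can sharply lower TEER at 1:10 while MTT looks fine. They call for a 3 kDa membrane, which generally protects the barrier at 1:10, with 1:5 depending on the food. Experience varies among labs, so anyone using digests should confirm this by TEER.

Your coffee, though, went from brewing to filter to medium. It never met digestive enzymes or bile, so there is no digestive fluid residue to remove. Your resistance readings also give no sign that the coffee itself opened the barrier.

Keep your filter and calculate as usual: Papp = (dQ/dt) / (A × C0). Here dQ/dt is the rate of basolateral caffeine appearance, A is the insert area, and C0 is the starting apical concentration. Check that transport was roughly linear over the interval, and report TEER and viability alongside the values.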